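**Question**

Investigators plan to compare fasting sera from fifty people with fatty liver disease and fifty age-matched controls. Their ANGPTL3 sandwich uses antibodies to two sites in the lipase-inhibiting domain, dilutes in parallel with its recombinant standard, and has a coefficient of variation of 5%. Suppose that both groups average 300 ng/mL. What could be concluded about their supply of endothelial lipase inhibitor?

**Model answer**

The inference runs from all the material detected to the portion doing a particular job. Where several pools feed one signal, the sum exceeds the working pool, however precisely it is measured. In maize leaves, for instance, the malate that eventually takes up labelled carbon overstates photosynthetic malate, probably because unrelated pools label too.

Here the additional pool is full-length monomer. It carries both epitopes but, judging from mutants, cannot inhibit the enzyme. It predominates in healthy serum, while the standard is mostly active trimer. Thus 300 ng/mL probably overstates the controls' inhibitor more than twofold, and the patients' proportion is unknown. The groups have similar totals, but declaring their inhibitor equal could conceal a real difference.

The investigators should measure trimers with a sandwich whose capture and detection antibodies are the same monoclonal. Capture uses up a monomer's single site, leaving only oligomers detectable. Selectivity must be shown in serum separated by size exclusion: added wild-type protein should increase the early trimer peak, whereas L124A monomer should increase the later peak in the total assay with little effect on the trimer signal. They should then compare trimer concentrations and trimer-to-total ratios between groups.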